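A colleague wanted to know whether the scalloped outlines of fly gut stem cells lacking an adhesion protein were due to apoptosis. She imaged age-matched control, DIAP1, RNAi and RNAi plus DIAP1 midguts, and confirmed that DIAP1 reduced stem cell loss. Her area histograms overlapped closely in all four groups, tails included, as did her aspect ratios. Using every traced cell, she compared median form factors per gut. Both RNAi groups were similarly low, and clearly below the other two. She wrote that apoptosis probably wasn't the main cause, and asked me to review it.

Larger intestinal stem cells tend to have more convoluted outlines, and DIAP1 can enlarge them without any knockdown. This causes trouble when genotypes contain different mixtures of cell sizes. A surplus of big cells can then pass for a lasting shape defect, and a shortage can pass for rescue.

Her area distributions agree across all four groups, including DIAP1 alone. She is therefore already comparing cells of like size, and her analysis stands. Restricting it to a narrow band of areas would throw away cells without removing a bias.

The rest is also in order. Form factor, 4π × area/perimeter², drops with elongation as well as scalloping, but the matching aspect ratios argue against elongation. Gut medians give her the right replicates, and Mann–Whitney tests suit them. The reduced cell loss shows that the inhibitor was active. RNAi plus DIAP1 is more deformed than DIAP1 alone and resembles RNAi alone, which supports her sentence as written. I told her to submit the figure, adding only that other kinds of cell death have not been excluded.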